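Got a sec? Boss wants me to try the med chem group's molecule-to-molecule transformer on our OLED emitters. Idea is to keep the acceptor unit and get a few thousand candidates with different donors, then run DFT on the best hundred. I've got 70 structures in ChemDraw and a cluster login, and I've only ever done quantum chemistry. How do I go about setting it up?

Start with a small pilot, because a model trained on drug-like molecules may offer poor donors and won't necessarily keep your acceptor. Ask the med chem group for their environment, checkpoint and a working job script, and run their example first.

Export your structures as SDF and convert them to SMILES with RDKit, expanding any abbreviated labels. Check them against the model's vocabulary and length limit, especially if they contain boron, phosphorus or metals. Then sample 100 outputs each for ten emitters, count the unique ones that pass an acceptor substructure search, and look at the donors yourself. If the acceptor keeps changing, ask whether the code can fix a scaffold and whether the model was trained on randomised, aligned SMILES pairs. Such models seem to keep the start of a string and edit later parts, so in that case repeat the pilot with the acceptor written first and see if it helps.

If the results look sensible, sample about 500 per emitter and filter the same way. If you mostly get morpholines and amides, use RDKit to attach a few hundred known or purchasable donors at your chosen positions. I'd build that set anyway, as it guarantees the acceptor and may well be better.

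To choose your hundred, optimise with GFN2-xTB and rank with sTDA or cheap TD-DFT, checking that this reproduces the trends in your original 70. Turn off any drug-likeness filters in their pipeline, or they'll discard your best emitters.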